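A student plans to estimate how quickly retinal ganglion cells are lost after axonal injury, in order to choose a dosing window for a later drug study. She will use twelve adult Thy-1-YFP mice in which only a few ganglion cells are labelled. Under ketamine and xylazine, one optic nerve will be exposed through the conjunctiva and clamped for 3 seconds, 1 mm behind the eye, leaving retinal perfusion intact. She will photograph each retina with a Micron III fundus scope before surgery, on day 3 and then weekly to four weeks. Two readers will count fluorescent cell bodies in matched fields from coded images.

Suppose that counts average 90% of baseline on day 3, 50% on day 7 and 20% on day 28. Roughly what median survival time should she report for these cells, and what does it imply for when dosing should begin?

I see the counts crossing half of baseline at day 7, so my question is whether disappearance is a fair stand-in for death. Bleaching seems an unlikely explanation. By day 7 the retina has had only two earlier imaging sessions, and living cells keep making YFP. The loss also slows while light exposure continues to accumulate.

Injury can reduce Thy-1 promoter activity, which I take more seriously, since a living cell could dim. But these sparse cells are brightly filled, the protein is fairly stable, and the readers score presence rather than intensity. To move the median substantially, a large share would have to become invisible within a week yet remain alive for many more days. The observed pattern of little loss by day 3, a steep fall over the next several days and a small surviving population matches the established course of ganglion cell death after crush close to the eye. I would expect dimming to shift the estimate only slightly, and RBPMS staining of terminal flat mounts would provide a check.

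I would report a median survival of roughly 7 days for the labelled cells, measured as loss of fluorescent cell bodies, with precision limited by the spacing of the visits. About 40% of the starting population disappears between days 3 and 7, and commitment to death comes earlier than disappearance. She should therefore begin dosing at injury or within the first day or two, have effective drug levels before day 3, and continue through at least the second week.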